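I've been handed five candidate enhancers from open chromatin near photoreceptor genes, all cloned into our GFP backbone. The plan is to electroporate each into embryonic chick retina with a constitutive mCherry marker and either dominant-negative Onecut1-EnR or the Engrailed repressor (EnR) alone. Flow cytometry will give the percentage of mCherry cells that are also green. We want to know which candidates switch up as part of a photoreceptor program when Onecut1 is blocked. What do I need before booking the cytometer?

Mostly I need enhancers that have nothing to do with photoreceptors. In chick retina this fusion lifts several photoreceptor reporters about 2- to 4-fold over EnR alone, and it lifts the bipolar-cell Chx10 enhancer just as much. A significant threefold rise could therefore say nothing about cell type. Our enhancerless vector won't alert me, since it stays essentially silent with either effector.

First, I'll pick three references from different unrelated cell types: Chx10, a ganglion-cell enhancer and a Müller glial enhancer. Some reporters stay flat, so a lone reference could miss the rise. They go into the same GFP backbone, and each must give countable signal at harvest, because a baseline near zero makes the ratio unstable.

Second, I'll electroporate all eight reporters side by side in replicate retinas, each with mCherry and each effector in turn, and culture them for three days.

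Third, I'll gate on mCherry and score the percentage of GFP-positive cells. Each reporter's fold change is its mean percentage with the fusion divided by its mean with EnR alone.

Fourth, I'll read the references before the candidates. If all three are flat, the ordinary comparison with EnR stands. If they disagree, any candidate we care about gets an independent Onecut1 knockdown, to test whether its rise comes from losing the factor. If they rise together, my first try will be to divide each candidate's fold change by theirs and put a confidence interval on that ratio. An interval wholly above 1 means the candidate rises more, which implies specificity only if it shares their background.

I'll keep the undivided values too. The broad rise might be nonspecific activation or a real effect of blocking Onecut1, so automatic division could discard true responses.

The three references go on this week's cloning list, and any candidate that merely matches their rise will be written up as increased, with no claim of photoreceptor specificity.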